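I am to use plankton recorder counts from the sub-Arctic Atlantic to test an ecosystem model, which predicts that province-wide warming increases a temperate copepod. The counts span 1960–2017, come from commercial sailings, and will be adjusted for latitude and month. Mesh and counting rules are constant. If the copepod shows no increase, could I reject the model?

Gear changes would be the first suspect, but the mesh and rules stay the same.

My difficulty is that a movable probe is representing a fixed area. Its readings blend position with real change. Assays of DNA replication origins do this: a deletion brings the measured site nearer the signal's peak, and the origin merely looks stronger.

Here the ships are the probe, and ocean temperature is the uneven profile. Sliding toward cold water would mask warming, and I might discard a sound model.

Sub-Arctic recorder locations do fail to warm with their province, even after my adjustments, probably owing to route shifts. Flat counts alone therefore can't justify rejection. I will fit month, centred latitude and year to one temperature grid, both in full and restricted to sampled cells and months, and compare slopes and intervals. If they diverge, I will test the model's predictions only at the places and times sampled.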